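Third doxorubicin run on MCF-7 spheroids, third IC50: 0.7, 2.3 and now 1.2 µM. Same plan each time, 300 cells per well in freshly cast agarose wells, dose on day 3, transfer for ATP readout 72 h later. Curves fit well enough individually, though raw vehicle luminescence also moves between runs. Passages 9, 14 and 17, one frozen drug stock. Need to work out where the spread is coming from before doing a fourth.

My best bet is that spheroid size at dosing varies, through counting error or the state of the starting culture, which would shift both vehicle signal and IC50. Compare any day 3 photographs. Next is transfer loss or incomplete lysis, suggested by scattered vehicle replicates within runs. Third is variable agarose volume, since the gel dilutes the drug.

Refit with consistent constraints and compare confidence intervals first, because threefold isn't unusual for spheroids. Then run a drug-free plate from three independently counted suspensions, measuring day 3 diameters and ATP after transfer. Differing diameters implicate seeding, while matching diameters with differing ATP implicate the readout. If you cast with a mold, also check a few wells per batch from rim to floor, since walls roughened by demolding can strand cells and leave spheroids small despite a correct count.

For run four, fix harvest confluence, gel volume and starting diameter, confirm each transfer, and include an ATP standard, since raw luminescence drifts between days anyway.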